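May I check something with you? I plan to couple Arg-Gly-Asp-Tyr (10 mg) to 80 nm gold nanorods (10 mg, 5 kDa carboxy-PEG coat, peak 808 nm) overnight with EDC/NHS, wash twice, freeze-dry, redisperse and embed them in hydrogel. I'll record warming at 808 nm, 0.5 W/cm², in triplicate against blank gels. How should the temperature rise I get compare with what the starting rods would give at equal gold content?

I start from the fact that the heat comes from absorption by the gold. The peptide absorbs nothing appreciable at 808 nm, so at equal gold content it can only matter by changing the rods' spectrum.

Could its presence shift the resonance off the laser? The longitudinal band is sensitive to the surrounding refractive index, but this is a four-residue peptide attached at the outer end of a hydrated 5 kDa PEG layer, several nanometres from the metal. I would expect a shift of a few nanometres. The band is roughly 100 nm or more wide, so losing a large part of the absorption would take a shift of several tens of nanometres. The likely shift costs a few percent at most.

Clumping deserves more thought, because rods that come very close together couple optically and their band broadens or moves. EDC activation temporarily removes surface charge, and freeze-drying pushes particles together. However, the PEG stabilises the rods sterically and keeps the gold surfaces apart even when they are crowded. The peptide has only one readily reactive amine, so it is a poor bridge between activated rods. Drying is the step I would watch most, but with a good coat I expect the rods to redisperse with only slight broadening. A spectrum afterwards would reveal any serious loss of the 808 nm band. Material lost in the washes does not matter provided the gold is matched by measurement, since the dried powder also contains PEG and peptide.

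I therefore expect essentially the same temperature rise above blank as the starting rods would give in the same gel and geometry, perhaps slightly lower and roughly within 10%. The absolute rise will depend on loading, gel size and heat loss, but the coupling should preserve the heating.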